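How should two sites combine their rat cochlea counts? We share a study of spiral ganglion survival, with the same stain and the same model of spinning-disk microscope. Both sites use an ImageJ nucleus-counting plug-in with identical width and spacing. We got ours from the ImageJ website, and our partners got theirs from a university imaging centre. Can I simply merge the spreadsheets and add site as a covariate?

Swap screenshots of the plug-in window first. If you are using ITCN, you may have two different versions under one name. The UC Santa Barbara release has a threshold box, and at 0.1 it tends to come close to a human observer. The ImageJ website release reportedly omits the box and uses 0.0. Expect something like 1.6 times the manual figure from it, most likely because dim specks qualify as cells. Matching width and spacing does not prevent this, and a site covariate would not restore true densities.

The cleanest solution is for both sites to reprocess their saved outlines in the Santa Barbara release at 0.1 and check a sample by eye.

If that is impossible, rescale only the data collected at 0.0. The rule of thumb is to multiply whole-cochlea means by 0.63, but it has thin support and belongs to cleared guinea pig tissue. Your rats and optics need their own value. Have the same regions counted blind by hand across all turns, then multiply by manual total / automated total. Record each site's version, threshold and multiplier before merging.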